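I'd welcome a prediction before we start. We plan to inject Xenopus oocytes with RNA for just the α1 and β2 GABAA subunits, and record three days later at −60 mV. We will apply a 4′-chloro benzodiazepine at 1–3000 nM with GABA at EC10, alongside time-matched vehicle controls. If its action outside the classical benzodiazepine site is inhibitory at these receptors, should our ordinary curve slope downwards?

Reading one action from a total current can be risky, because a second action of opposite sign may erase it. At α1β2γ2 receptors, this is probably why some 4′-chloro compounds look inactive until flumazenil blocks their classical-site potentiation and exposes inhibition.

That concealment requires a working classical site, which forms between an α and a γ subunit. Your oocytes receive no γ subunit, so that source of potentiation is absent and flumazenil would have none to remove.

You should therefore see a downward slope if the compound inhibits appreciably within your range. Run the ordinary curve, divide by the response to GABA alone, correct against your vehicle controls, and read the result directly.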